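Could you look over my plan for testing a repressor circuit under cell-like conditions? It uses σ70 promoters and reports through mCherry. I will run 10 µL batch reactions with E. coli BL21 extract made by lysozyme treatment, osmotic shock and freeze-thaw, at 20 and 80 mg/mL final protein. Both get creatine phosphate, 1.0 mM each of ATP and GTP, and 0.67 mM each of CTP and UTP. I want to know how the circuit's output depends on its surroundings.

The best nucleoside triphosphate (NTP) level for batch expression rises with extract concentration. With your extract and mix, σ70-driven superfolder GFP yields only about a fifth as much at 80 mg/mL as in dilute reactions, and doubling the NTPs roughly triples that yield. Expect something similar for your repressor and mCherry, and check it first, or you could mistake a poorly matched recipe for circuit behavior.

1. Use an unrepressed mCherry construct, holding DNA constant.
2. At each extract concentration, compare one, two and three times your planned amounts of all four NTPs. Doubling means 2.0 mM each of ATP and GTP and 1.34 mM each of CTP and UTP.
3. Subtract matching no-DNA blanks, since concentrated extract autofluoresces strongly.
4. Choose the best level separately for each concentration. Extra NTPs inhibit dilute reactions, so a single enriched master mix would also distort the comparison.

Unless this pilot points elsewhere, run the circuit with standard NTPs at 20 mg/mL and double NTPs at 80 mg/mL, each beside its own unrepressed control.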